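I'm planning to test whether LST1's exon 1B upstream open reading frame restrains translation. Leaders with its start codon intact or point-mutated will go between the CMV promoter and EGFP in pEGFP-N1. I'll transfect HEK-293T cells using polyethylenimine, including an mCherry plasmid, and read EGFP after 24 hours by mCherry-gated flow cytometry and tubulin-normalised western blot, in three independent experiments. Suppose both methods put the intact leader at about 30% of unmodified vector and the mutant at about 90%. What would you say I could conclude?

Let's put the three numbers up: vector 100, mutant 90, intact 30. The leader without its start codon costs us about a tenth, and restoring that codon cuts output threefold. If upstream initiation mostly prevents EGFP translation, about two thirds of scanning ribosomes are diverted, which is quite ordinary for an upstream open reading frame.

We are measuring protein, so could the difference really lie in mRNA abundance? Inserting a leader might alter transcription, and mCherry on a separate plasmid would not correct for that. But our key pair shares the promoter, leader length and polyadenylation signal, and differs only by a point mutation. That mutation would have to triple CMV-driven transcription, when inserting the whole mutant leader changes output by only about 10%. That is unlikely. Translation of the upstream frame could also hasten mRNA decay, but with no intron downstream we lack the strongest trigger for nonsense-mediated decay. Some contribution is possible, and it would itself follow from upstream translation.

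Next, does anything saturate or lag? EGFP matures in roughly an hour and lasts a day or more, so at 24 hours we mostly see accumulated synthesis, with the same lag in every construct. A strongly transfected cell might carry roughly thousands to tens of thousands of reporter messages against millions of ribosomes. Saturation in the brightest cells, or on the blot, would tend to compress our difference, and the agreement between methods argues against a detection artefact.

So we can conclude that the exon 1B upstream open reading frame represses downstream expression about threefold in this reporter, depends on its start codon, and accounts for most of the leader's inhibition. Translational restraint is the well-supported reading. RT-qPCR on DNase-treated RNA would quantify any contribution from mRNA levels, while the size of the effect on native LST1 in immune cells remains a separate question.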